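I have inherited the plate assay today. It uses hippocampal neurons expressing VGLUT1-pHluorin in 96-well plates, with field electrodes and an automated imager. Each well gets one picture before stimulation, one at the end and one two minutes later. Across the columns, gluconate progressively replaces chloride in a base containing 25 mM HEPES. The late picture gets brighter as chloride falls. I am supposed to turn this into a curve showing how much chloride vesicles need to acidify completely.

What could brighten that last picture? Vesicles might be slow, stalled or still on the surface. One late frame cannot distinguish these, so I need time courses and an acid rinse.

Even a true stall would not give me a chloride requirement. Each new vesicle traps HEPES, and once chloride is low, that load can decide its final pH. Using one base across the plate looks controlled, but the buffer matters most in exactly the columns I care about. My curve could change completely with another recipe.

So the layout comes first. I will run four chloride dilution series, using gluconate or methanesulfonate with either 5 or 25 mM HEPES. Each gets its own full-chloride wells, and I will stagger solution changes so that no well waits long. After scaling each response to its end-of-stimulus rise, I will fit an exponential with a floating plateau.

I expect the plateau mainly in gluconate with high HEPES, though support for that is slim enough that I need to see it here. For rates, I will take sister coverslips to the fast perfusion rig and fit the decay under pH 5.25 MES straight after stimulation. If all four series show slowing, acidification rate is what I should plot against chloride.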